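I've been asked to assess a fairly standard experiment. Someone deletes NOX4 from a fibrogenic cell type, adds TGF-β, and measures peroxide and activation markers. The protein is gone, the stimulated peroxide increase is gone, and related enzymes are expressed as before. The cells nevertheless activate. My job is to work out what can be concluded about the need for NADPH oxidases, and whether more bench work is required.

What would convince me that oxidases are dispensable? I would need activation to persist with their output demonstrably low, and none of these checks shows that. A knockout can stop responding yet idle at a higher peroxide level than its parent. NOX1 can keep that going with no change in expression, accompanied by more of the shared subunit p22phox. One deletion could then conceal almost all the dependence.

1. Above all, I need real units. I'll run Amplex Red on both genotypes, stimulated and unstimulated, and divide H₂O₂ by mg protein and hours. I'll compare these four numbers directly, since normalising within genotype discards the baseline. Flat and low indicates depletion, while flat and high implies that something else is producing peroxide.
2. I need to look at partners as well as enzymes. My panel will cover the remaining NOX and DUOX isoforms, p22phox, NOXO1, NOXA1, RAC1 and the NOX2 partners, with immunoblots to confirm differences. Steady expression eliminates no candidate.
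3. For a quick indication, I'll try diphenyleneiodonium on the knockout, starting near 2.5 µM. I'll look for loss of H₂O₂ after one day and of markers after two. Because it inhibits flavoproteins broadly, I'll monitor viability and treat the answer as provisional.
4. The specific test is transient silencing of the suspected oxidase in the knockout, which must reduce both peroxide and marker induction. Making a permanent double mutant can fail, for technical or biological reasons.
5. To exclude an editing adaptation, I'll silence each enzyme separately and both together in unedited cells, including an independent line.

I shouldn't assume the outcome. Labs disagree, and in some tissues removing NOX4 is enough, so each system needs these tests. The causal role of p22phox is also hypothetical, and bringing it back to control levels would test it. I'll claim redundancy only once the results agree. Meanwhile, I can say only that one deletion did not prevent activation.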